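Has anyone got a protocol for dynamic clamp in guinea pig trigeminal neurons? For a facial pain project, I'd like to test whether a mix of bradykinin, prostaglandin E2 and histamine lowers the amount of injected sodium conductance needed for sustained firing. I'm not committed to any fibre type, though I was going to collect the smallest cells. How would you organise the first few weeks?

The size of this shift depends on the size of the neuron. In dissociated skin and muscle afferents from adult male rats, recorded whole-cell at room temperature, your mix lowers the threshold by about half to two-thirds in medium–large cells and by a third or less in small ones. Collecting only the smallest could leave you overlooking a real effect. Whether guinea pig trigeminal neurons follow suit is an open question, so spend those weeks choosing your cells.

1. Aim for about eight usable neurons above 30 µm and eight smaller ones, all transient spikers at baseline. Patch spares, because in the rat preparation around 40% of the larger cells can't be driven to repetitive firing.
2. Hold each at −65 mV with steady current. Apply 0.5 s steps to pin down rheobase, the lowest current giving a spike, to within 50 pA.
3. Turn up a NaV1.3-like virtual conductance until 2 s at rheobase gives four or more spikes. Divide that conductance by cell capacitance and call it g*.
4. Wash in all three mediators at 10 µM apiece. Bring the voltage back to −65 mV, search for rheobase again, and get the new g* at that current.
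5. Take baseline minus exposure for each neuron. If one fires repetitively with nothing added, its g* is zero and it still counts. That possibility is why you work with absolute differences.
6. Run solvent-only cells of both sizes with identical timing to estimate drift, and keep the classes separate in the analysis.

The comparison identifies the more useful class, though it won't explain any difference. If neither moves beyond drift, check the mediators and recording conditions. If both move about equally beyond it, use whichever is easier to patch. If one clearly moves more, run the main experiment in that class.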